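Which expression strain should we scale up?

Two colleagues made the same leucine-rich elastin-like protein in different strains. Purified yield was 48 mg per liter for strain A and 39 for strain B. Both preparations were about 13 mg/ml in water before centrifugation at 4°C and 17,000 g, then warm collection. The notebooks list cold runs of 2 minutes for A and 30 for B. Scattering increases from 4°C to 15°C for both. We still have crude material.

Best answer: Picking A now could credit the strain for a difference created in the centrifuge. Your protein is at the start of its aggregation range at 4°C. The bulk stays in the liquid there, but the amount discarded grows as the run continues.

Estimate the starting amount by dividing yield by cold-step recovery. With rough recoveries of 0.8 for a quick run and 0.65 for half an hour, A gives 48/0.8 and B gives 39/0.65. Both come to about 60 mg per liter, assuming similar later losses. These factors are only established for one construct, so they cannot prove a tie.

Settle it with your leftover crude. Match the concentrations, centrifuge aliquots of each for 2, 10 and 30 minutes, and confirm they stayed cold. Quantify product in pellets and supernatants on gels, allowing for dilution and volume. Recovery is the supernatant's share of the total. Rank the strains using the same, shortest adequate spin, and carry that timing forward for checking at scale.

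Don't try rescuing B with 4 M urea first, since that can stop the warm collection from working.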